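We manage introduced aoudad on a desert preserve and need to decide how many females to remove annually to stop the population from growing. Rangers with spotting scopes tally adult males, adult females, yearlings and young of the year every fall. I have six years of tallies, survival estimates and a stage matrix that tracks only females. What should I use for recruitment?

Use R = young / (recorded adult females + all yearlings). Even with a yearling category, rangers probably log some yearlings of each sex as adult females, and that share varies unpredictably. Young per adult female would then understate growth, leaving your removal target too low.

In the matrix, female young should equal 0.5 × R × (A + 2Y), where A and Y are that same fall's modeled adult and yearling females. Including the nonbreeding yearlings twice cancels the dilution from pooling, once for themselves and once for males, assuming equal numbers are encountered.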